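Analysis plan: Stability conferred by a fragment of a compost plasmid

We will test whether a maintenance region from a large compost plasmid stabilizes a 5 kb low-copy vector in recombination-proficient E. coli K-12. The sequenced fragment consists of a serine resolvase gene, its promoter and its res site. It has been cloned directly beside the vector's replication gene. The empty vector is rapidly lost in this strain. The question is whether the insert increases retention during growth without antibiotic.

The insert encodes only a resolvase, which acts at res to convert plasmid multimers into monomers. Cloning beside a replication gene is a concern with type IA partition cassettes, whose ParB spreads from parS and can silence its neighbors. Those cassettes call for flanking lac operators and lacIq on the backbone. This fragment has no spreading protein, so we will use the direct clone as built.

We will passage three independent cultures each of the construct and the empty vector without selection, plating on nonselective agar at 0, 20 and 40 generations. Replica plating onto antibiotic will identify carriers. Retention will be calculated as plasmid-bearing colonies divided by all colonies scored.

Each culture will count as one replicate. We will report individual values, means and the difference between plasmids at each time, with confidence intervals. Consistently higher retention with the insert will be read as stabilization. Similar loss curves will be read as no detectable stabilization of this vector in this host.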